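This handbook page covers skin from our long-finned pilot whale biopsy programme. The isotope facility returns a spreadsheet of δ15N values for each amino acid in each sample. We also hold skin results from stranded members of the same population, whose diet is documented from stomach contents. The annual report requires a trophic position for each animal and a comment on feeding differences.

1. Calculate TP = 1 + (Pro − Phe − 3.1)/4.5 from proline and phenylalanine. The customary glutamic acid equation overstates enrichment per step in whales and reads low.
2. Check the stranded animals first against one plus their diet-weighted prey TP, and stop if agreement is poor. Although plausible for Norwegian killer whale skin, the formula has a mixed record elsewhere and can misrank species.
3. Compare only within one population and tissue, where much of the error is shared.
4. Seek modest dietary differences by clustering multi-amino-acid profiles, because TP and skin threonine can miss them.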